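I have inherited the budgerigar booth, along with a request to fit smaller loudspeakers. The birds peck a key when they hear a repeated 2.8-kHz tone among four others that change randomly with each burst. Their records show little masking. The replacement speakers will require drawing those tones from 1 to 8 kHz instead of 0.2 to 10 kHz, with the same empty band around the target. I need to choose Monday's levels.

Low thresholds with sparse random maskers depend on the target standing apart, and confining the tones to three surrounding octaves can destroy that advantage despite the empty band. Density arithmetic, which predicts a few decibels, misses this. I will allow about 20 dB extra, then refine that estimate by measuring thresholds with maskers within a third of an octave of the target, keeping count, level and timing unchanged. My best birds may worsen most. The figure rests on slim human evidence, so I will interleave both ranges before removing the old speakers.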